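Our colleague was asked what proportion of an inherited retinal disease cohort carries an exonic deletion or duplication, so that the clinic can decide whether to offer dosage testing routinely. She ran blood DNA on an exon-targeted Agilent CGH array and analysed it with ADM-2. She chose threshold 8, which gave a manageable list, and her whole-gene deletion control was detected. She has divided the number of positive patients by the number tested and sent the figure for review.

The proportion is probably too low and should be recalculated. Exonic variants often cover a handful of probes and only just exceed threshold 6. At 8, as many as half of the true calls may vanish, while extended weak artifacts persist because length boosts their scores. The whole-gene control would pass either way.

She should reanalyse at 6, using centralization and GC correction without Fuzzy Zero, and accept intervals from two probes upward with an absolute mean log2 ratio over 0.3. The cleanup should then come from amplitude: a third or more of the probes must reach −0.8 in losses or +0.5 in gains, and three-probe calls need two such probes. Two readers should examine all profiles, including targets without calls. Only independently confirmed variants belong in the numerator.

Support for these exact cutoffs is limited, so she should compare settings against known single-exon variants and previously refuted calls. Replicating some samples will indicate how much is still missed. The clinic should receive the result as a minimum yield for non-mosaic variants.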